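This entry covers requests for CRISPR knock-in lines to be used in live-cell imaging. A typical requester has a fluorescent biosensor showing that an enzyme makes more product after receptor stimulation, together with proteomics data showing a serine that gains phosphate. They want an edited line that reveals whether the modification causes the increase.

1. Design both alanine and glutamine donors for untested sites, because resemblance to serine does not guarantee function. For phospholipase D1 Ser-505, use glutamine, which preserves the basal activity that alanine reportedly abolishes. Evidence is sparse, so check it too.
2. Measure unstimulated enzyme activity at comparable expression, and compute (edited − knockout)/(parental − knockout). The knockout supplies the background.
3. Select a substitution scoring near one before imaging responses, since an inactive enzyme also produces a flat trace.
4. Stop if neither passes, because these lines cannot then separate lost regulation from lost function.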